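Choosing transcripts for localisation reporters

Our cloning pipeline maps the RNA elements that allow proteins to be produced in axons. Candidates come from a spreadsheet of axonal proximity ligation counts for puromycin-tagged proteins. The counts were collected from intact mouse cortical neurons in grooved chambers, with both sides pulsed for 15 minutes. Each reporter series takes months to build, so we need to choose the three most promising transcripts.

1. Remeasure before ranking, because labelled cell bodies can contribute axonal puncta across 750 µm within 15 minutes.
2. Pulse only the axons, keeping their side at lower volume to oppose leakage. Confirm that cell bodies stay blank, which verifies isolation.
3. Pulse only the cell bodies in sister chambers, reversing the volumes. Count axonal puncta for every candidate, because crossover may differ between proteins.
4. Advance candidates whose axon-only puncta density exceeds an axonal translation-inhibitor control. Favour those also exceeding crossover, since their evidence for local production is strongest.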